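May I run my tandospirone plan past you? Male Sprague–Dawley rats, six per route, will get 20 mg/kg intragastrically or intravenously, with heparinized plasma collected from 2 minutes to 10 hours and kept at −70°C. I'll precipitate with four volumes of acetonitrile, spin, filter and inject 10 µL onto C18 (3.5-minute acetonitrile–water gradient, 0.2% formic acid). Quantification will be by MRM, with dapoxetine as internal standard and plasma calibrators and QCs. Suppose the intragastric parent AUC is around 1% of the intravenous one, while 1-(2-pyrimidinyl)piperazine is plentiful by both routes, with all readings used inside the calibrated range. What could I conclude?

With equal doses, the intragastric-to-intravenous parent AUC ratio estimates absolute bioavailability directly. The question is whether anything could make a substantially higher value appear to be 1%.

Protein precipitation leaves phospholipids and other plasma components in the extract. To overlap a peak, however, a component must share its retention time, precursor mass and product mass, and plasma calibrators and QCs should expose any substantial background. Extra parent signal would also inflate the low intragastric readings most, making true bioavailability lower still. Ion suppression or interference with dapoxetine would have to bias one route roughly tenfold to turn 10% into 1%. That is implausible in the same matrix with acceptable QCs and readings within range.

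The ratio also assumes similar clearance by both routes. An intravenous dose of 20 mg/kg could partly saturate elimination, enlarging the reference AUC. Yet even a twofold effect would only move the estimate to about 2%. Sampling from 2 minutes to 10 hours should capture most exposure to this rapidly cleared drug.

Poor absorption could also produce a low parent AUC, but on its own it would leave little metabolite after intragastric dosing. Plentiful 1-(2-pyrimidinyl)piperazine (1-PP) instead indicates that substantial drug-derived material enters the body, consistent with the known CYP3A-mediated metabolism of tandospirone.

The supported conclusion is that tandospirone has very low absolute oral bioavailability, about 1% at this dose in male rats, most likely because of extensive first-pass metabolism, with 1-PP a prominent circulating product. The data do not separate intestinal from hepatic extraction or give an exact fraction absorbed, since metabolite AUC also depends on its own clearance. Because 1-PP is pharmacologically active, notably as an α2-adrenoceptor antagonist, it may contribute to effects after oral dosing, although exposure alone does not establish how much.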